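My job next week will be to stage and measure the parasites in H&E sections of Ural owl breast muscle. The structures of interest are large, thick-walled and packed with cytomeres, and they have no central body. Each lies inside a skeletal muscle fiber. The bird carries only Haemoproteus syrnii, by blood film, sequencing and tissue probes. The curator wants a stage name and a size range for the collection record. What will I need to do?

A thick wall with no central body makes me pause, so I should recall when that combination misleads. In Leucocytozoon, apparent meronts can cluster inside a blood vessel, whose wall then passes for a megalomeront capsule. That is known for lineage lSTAL5 in the brain and kidney of very few tawny owls. With such a structure, I would stain for smooth muscle actin, look for a lining, blood and branches, and search further levels for the enlarged host cell nucleus before naming anything.

Here, though, the only parasite is Haemoproteus, whose megalomeronts normally have a thick wall and no central body. Nothing is missing that needs explaining. These structures also sit inside muscle fibers, so I already know what surrounds them, and it isn't a vessel. Actin staining would not change my call, and cutting deeper to find a central body would only use up the block.

The ordinary routine will do.

1. I'll match the slide labels to the bird's record and scan each section at low power, marking every structure.
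2. At high power, I'll describe the wall, the cytomeres and any merozoites, and note degeneration or inflammation in the surrounding muscle.
3. I'll calibrate the camera against a stage micrometer, then measure length, greatest width at right angles to it, and wall thickness.
4. Where one structure appears on several slides, I'll count it once and use its largest profile, since an off-center cut understates its size.
5. I'll photograph representative examples with scale bars, and give the curator the range, the mean and the number measured, stating that these are dimensions in fixed sections.

I'll enter them as megalomeronts of Haemoproteus syrnii in skeletal muscle and go ahead with the measurements.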